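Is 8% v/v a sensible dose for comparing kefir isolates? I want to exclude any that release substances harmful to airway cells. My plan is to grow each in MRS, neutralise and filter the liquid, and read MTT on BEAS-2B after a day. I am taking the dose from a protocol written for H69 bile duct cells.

You could end up rejecting harmless isolates. Around 3% sterile MRS already halves the BEAS-2B signal in a day. H69 needs ten times more, conceivably through better antioxidant and enzyme defences. Run pH-matched broth in twofold steps from 40% to under 0.1%, alongside untreated cells and cell-free blanks, and locate the highest dose sparing about 90% of the signal. Then try each supernatant beside broth from 4% to 0.0625%, which might still distinguish your isolates. Abandon 8%, and judge them against matched broth only within the tolerated range.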